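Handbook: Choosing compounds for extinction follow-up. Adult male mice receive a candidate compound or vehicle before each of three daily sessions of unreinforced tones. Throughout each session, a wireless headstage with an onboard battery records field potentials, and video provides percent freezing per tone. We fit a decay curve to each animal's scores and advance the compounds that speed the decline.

1. Before dosing a cohort, film habituated, unshocked mice side-on for an entire session, with and without headstages. Mice propping the device look alike whether resting or freezing, even to trained scorers, which could hide a compound's benefit.
2. If the headstage produces propping or unusual stillness, lighten it and check again. The scant evidence gives no safe weight.
3. If ambiguity persists, fit the curves to a separate, device-free cohort treated identically. Keeping propped bouts inflates freezing, and cutting them removes real freezing, so neither gives a trustworthy ranking.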